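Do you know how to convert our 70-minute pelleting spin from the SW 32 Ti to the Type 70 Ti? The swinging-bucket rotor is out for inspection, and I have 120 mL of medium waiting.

Assuming your usual spin is 100,000 × g, run the Type 70 Ti at about 37,000 rpm for 70 minutes at 4 °C. That gives roughly 100,000 × g at the average radius, and the shorter path means pelleting should be at least as complete. If your protocol specifies maximum g, use about 31,000 rpm.

For a closer match, multiply 70 minutes by the new k-factor divided by the old one. The full-speed values are about 204 for the SW 32 Ti at 32,000 rpm and 44 for the Type 70 Ti at 70,000 rpm. Adjust each by multiplying by the square of maximum rpm over actual rpm. For example, 28,500 rpm in the SW 32 Ti gives 257 and 37,000 rpm in the Type 70 Ti gives 157, so the equivalent is about 45 minutes. Use the calculated time if this batch must be compared with earlier ones.

Your 120 mL fits in one run in six 26.3 mL polycarbonate bottles. Put 20 mL in each, top up with cold PBS, balance opposing pairs, and check that bottles and caps are rated for the rotor.

Mark the outward-facing wall before spinning, because the pellet will be a nearly invisible smear low on that side. Remove the supernatant promptly from the opposite side, then rinse the marked area thoroughly to resuspend.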